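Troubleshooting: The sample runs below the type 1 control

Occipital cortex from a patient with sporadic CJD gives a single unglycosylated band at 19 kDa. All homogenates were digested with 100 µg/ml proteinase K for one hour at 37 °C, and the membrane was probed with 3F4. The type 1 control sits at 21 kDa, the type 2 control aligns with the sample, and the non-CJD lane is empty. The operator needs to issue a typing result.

The standard reading is that 19 kDa means type 2, a rule that can mislead when 1E4 is used after only 5–10 µg/ml proteinase K. In that setting, type 1 and protease-sensitive abnormal PrP can both mimic the smaller fragment, and typing must wait for a band that survives above 25 µg/ml.

This membrane, however, was probed with 3F4 after 100 µg/ml. The artifact has not been shown under those conditions, and the standard reading applies.

Action:

1. Record the control results. The empty non-CJD lane indicates that normal PrP was cleared, and the separation of the two positive controls shows that the gel resolves the types.
2. Report PrP^Sc type 2 in the sampled occipital cortex, stating the fragment size, antibody and digestion conditions.
3. If a full subtype is required, combine this finding with the codon 129 genotype and histology.

There is no reason here to add an enzyme titration or delay the report. The sample runs lower because type 2 has a shorter protease-resistant core.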